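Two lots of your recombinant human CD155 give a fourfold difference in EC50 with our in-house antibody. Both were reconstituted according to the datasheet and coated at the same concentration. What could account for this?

My best bet is that the two lots put different amounts of active CD155 on the plate. The same nominal concentration can hide incomplete dissolution, adsorption to tubes or losses during storage, particularly if one vial was reconstituted earlier. Check first that both are the same tag and formulation, because carrier BSA competes for the plastic, and an Fc fusion can bind differently from a His-tagged monomer. Measure carrier-free stocks by A280 and compare them on a gel, then correct the concentration or use a fresh vial.

Next is a difference in aggregation or folding, which changes how the protein coats and how readily your antibody binds with both arms. A nonreducing gel reveals covalent aggregates and clipping, while SEC also catches noncovalent aggregates. Glycosylation is the third candidate. CD155 is heavily glycosylated, and an epitope near a variable glycan could differ between lots that perform equally in a ligand-binding test.

The quickest way to separate these is one plate with both lots coated at 0.25, 0.5, 1 and 2 µg/mL. Titrate your antibody from a single dilution series, alongside an anti-tag antibody and either TIGIT-Fc or an independent conformational antibody. This also excludes day-to-day variation if the original curves were run separately. Compare plateaus as well as EC50s.

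If every reagent shifts, suspect quantity or coating, and try capturing through the tag. If anti-tag matches but both your antibody and TIGIT shift, suspect damaged protein, which warrants a replacement. If only yours shifts, suspect its particular epitope, and see whether native PNGase F treatment brings the lots together, using mock digests as controls.

Should the gap persist with fresh vials, send technical support both lot numbers and the curves, and request the release data and a sample of another lot. Meanwhile, report results relative to a reference antibody curve on each plate, and reserve enough of the lot matching your historical data to finish the study.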